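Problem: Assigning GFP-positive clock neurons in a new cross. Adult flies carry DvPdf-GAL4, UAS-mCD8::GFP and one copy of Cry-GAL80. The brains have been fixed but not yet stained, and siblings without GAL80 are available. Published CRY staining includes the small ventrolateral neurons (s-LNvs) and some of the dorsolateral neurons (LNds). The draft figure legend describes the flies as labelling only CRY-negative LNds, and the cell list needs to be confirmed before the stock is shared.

Likely fault: The legend assumes that every CRY-containing cell goes dark. GAL80 works by binding GAL4, so strongly driven cells can escape. In this pairing, expect the fifth s-LNv and the CRY-positive LNd to lose GFP, while the four PDF-positive s-LNvs keep it despite containing CRY. The CRY-negative LNds appear to keep it too, although that is less directly documented.

What to do:

1. Image these brains beside the siblings at identical settings.
2. Identify cells independently of GFP by staining for PDF and for PER or CRY.
3. Score fibres as well as cell bodies, since one missing cell can fall within counting variation. Look for loss of the two repressed cells' fibres beside a persisting PDF-positive dorsal projection.
4. If that is what you see, change the legend to "PDF neurons plus CRY-negative LNds".
5. To exclude PDF neurons, add Pdf-GAL80, which does block this driver there, and image again.

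Too little GAL80 relative to GAL4 is the likely, unmeasured explanation. Check any other driver, insertion or dosage afresh.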